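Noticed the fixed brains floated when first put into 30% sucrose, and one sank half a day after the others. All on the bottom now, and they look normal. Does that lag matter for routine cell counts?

No, that lag shouldn't matter for routine cell counts. Fixed brains float at first because 30% sucrose is denser than the tissue, and they sink as it soaks in. Adult mouse brains usually take one to three days, and half a day's spread is ordinary variation from size, fixation or a trapped bubble. Yours have all sunk and look normal, so carry on and keep the slow one in the analysis.

1. If the last one has only just sunk, give the batch another night at 4 °C for some margin in the centre.
2. Blot off the surface sucrose, which otherwise makes the tissue separate from the OCT during cutting. For cryostat sections, let the brains sit in OCT for 15 to 30 minutes, then freeze on dry ice or in dry ice-cooled isopentane. For a sliding microtome, you can freeze them directly on the stage.
3. Store frozen blocks tightly wrapped at minus 80 °C. If you can't freeze yet, a week or so in sucrose at 4 °C is fine, with 0.02% sodium azide to prevent growth.
4. Let blocks equilibrate in the cryostat for about 30 minutes, then cut at around minus 20 °C. Use 30 to 40 µm for free-floating staining or 10 to 20 µm for sections collected directly on slides.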